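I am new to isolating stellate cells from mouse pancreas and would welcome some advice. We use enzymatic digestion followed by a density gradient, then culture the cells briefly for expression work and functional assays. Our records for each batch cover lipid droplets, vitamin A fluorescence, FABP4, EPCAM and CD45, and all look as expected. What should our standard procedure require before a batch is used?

A gradient band collects whatever floats at that density, and a pancreatic digest includes the mesothelial sheet that wraps the organ. Those cells can travel with stellate cells, probably because their buoyancy is similar. None of your five checks reliably separates them, so a batch can pass while being around one-third mesothelial. That proportion is poorly established, and you will need to find your own.

Require two tests at the culture age you actually use. First, count GPM6A-positive mesothelial cells and SCA1-positive fibroblasts among all nucleated cells in a co-stained sample. Second, run qPCR, reading Msln and Upk1b for mesothelium and Dpt and Ly6a for fibroblasts.

When the mesothelial share is appreciable, sort for cells that have both retinoid and SCA1 and lack F4/80, CD31 and CD45. Positive selection on SCA1 is the essential part, since the exclusions leave mesothelium behind.

Afterward, confirm that Dpt persists and the mesothelial transcripts have largely gone. Provisionally accept batches with SCA1 on at least 90% of cells and GPM6A on under 5%. Keep an unsorted culture and compare Acta2 to detect activation from sorting.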